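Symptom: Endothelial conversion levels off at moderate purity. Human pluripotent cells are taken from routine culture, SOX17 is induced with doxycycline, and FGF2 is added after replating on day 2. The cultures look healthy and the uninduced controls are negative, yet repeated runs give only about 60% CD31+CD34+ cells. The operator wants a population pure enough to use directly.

Plateaus like this can arise when cells are expanded in an albumin-containing medium such as mTeSR1 and only the induction is optimized. Their earlier growth conditions influence conversion, and adding FGF2 does not make up the difference. Check the culture records, switch to albumin-free E8, and allow multiple passages before inducing again. Try three initially. Purity may rise to about 90%, although the mechanism is unknown and support is limited to one embryonic line. Confirm the gain against cells left in their original medium, holding induction and harvest day constant.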